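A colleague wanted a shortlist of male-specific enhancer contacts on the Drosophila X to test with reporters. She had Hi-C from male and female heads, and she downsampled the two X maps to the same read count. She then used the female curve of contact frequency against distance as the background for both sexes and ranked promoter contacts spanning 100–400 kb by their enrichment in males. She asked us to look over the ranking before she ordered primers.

The background needs revising first. Female X chromosomes pair, whereas the lone male fibre is probably more flexible, which can raise distant contacts without any regulatory change. Equal read counts leave that effect intact. Simulate the X with and without homolog tethers, keeping chromatin states identical and letting the chains refold. Divide the unpaired curve by the paired curve to estimate the gain at each distance. That estimate depends on the model, so also rescore each sex against its own measured curve, and favour contacts that stand out under both checks.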